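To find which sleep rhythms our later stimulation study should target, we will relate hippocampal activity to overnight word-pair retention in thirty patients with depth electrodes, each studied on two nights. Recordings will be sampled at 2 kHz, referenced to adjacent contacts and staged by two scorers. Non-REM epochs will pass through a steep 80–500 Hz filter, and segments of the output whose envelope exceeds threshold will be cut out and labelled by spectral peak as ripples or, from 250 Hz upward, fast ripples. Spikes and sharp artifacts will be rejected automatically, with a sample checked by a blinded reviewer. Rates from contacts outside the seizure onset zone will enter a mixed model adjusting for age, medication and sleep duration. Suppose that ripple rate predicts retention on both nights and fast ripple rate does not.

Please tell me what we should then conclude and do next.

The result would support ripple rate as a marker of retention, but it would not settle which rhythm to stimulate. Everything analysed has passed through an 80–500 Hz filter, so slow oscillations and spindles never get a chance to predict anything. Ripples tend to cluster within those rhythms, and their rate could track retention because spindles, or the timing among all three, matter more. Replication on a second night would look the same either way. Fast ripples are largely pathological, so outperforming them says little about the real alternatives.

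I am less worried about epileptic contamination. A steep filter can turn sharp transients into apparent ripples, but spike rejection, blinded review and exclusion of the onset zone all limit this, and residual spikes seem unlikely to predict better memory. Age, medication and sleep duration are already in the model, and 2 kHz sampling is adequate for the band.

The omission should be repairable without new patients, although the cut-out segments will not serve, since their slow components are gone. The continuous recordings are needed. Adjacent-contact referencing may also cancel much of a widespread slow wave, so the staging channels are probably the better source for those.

Before calling even the marker a ripple rate, I should ask what this pipeline would do with an event just outside its band. A brief burst has a broad spectrum, so strong gamma centred near 70 Hz can put energy above 80 Hz, however steep the filter. It is a real oscillation and would survive spike rejection. Its filtered peak would then lie near the lower edge, earning it the name ripple on both nights. The description cannot tell us how often this happens.

I would conclude only that the rate of these detections is associated with retention. Next, take about a second of unfiltered signal around each one and find its distinct spectral peak, searching down to about 40 Hz and allowing for mains noise. Label events peaking below 80 Hz as gamma, and refit with separate gamma and ripple rates alongside the slower rhythms. Ripples become the candidate for a causal test if their association survives that separation.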